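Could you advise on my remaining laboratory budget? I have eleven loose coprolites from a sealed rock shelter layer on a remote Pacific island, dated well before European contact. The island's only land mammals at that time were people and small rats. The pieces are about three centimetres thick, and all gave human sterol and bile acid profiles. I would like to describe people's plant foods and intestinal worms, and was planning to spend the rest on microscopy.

Accept the pieces as human and spend the money on microscopy, as you intended. I would ask for host DNA first at a settlement that had dogs, since faeces with a human lipid signature can turn out to contain mostly dog DNA among their host reads. The danger there is describing a scavenger's meals and worms as those of its owners. Your island had no dogs when this layer formed, and its rats could not have passed anything three centimetres thick. The fauna, size and chemistry all point to people.

Photograph each piece, remove its surface and keep part of the interior as an archive. Rehydrate a weighed portion in 0.5% trisodium phosphate, then sieve it for seeds, fibres and other food fragments. Examine the fine fraction for helminth eggs and record counts per gram. Use separate portions for starch, pollen and phytoliths, with shelter sediment for comparison. Present the findings by specimen, because one person could have left several of the eleven.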